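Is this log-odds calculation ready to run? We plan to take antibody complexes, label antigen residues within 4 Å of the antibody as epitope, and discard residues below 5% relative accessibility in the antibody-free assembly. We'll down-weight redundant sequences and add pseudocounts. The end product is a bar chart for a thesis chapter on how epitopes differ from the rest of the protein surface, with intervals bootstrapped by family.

Best answer: You are restricting both groups to a shared property, which removes most of the signal associated with that property. This is costly when a later test rewards the missing signal. An epitope predictor judged over all residues, for example, gets much of its power from surface-versus-core composition, and adding exposure afterwards doesn't fully replace it.

Your table, however, will never have to rank an epitope above a buried residue. It describes how one kind of surface differs from another, so exposed non-epitope residues are the proper controls. Including the core would make amino acids look favoured by antibodies merely because they tend to lie outside.

Run it as written. Keep the 5% cutoff, compute the log frequency ratios, and plot them with their intervals, stating the cutoff in the legend.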